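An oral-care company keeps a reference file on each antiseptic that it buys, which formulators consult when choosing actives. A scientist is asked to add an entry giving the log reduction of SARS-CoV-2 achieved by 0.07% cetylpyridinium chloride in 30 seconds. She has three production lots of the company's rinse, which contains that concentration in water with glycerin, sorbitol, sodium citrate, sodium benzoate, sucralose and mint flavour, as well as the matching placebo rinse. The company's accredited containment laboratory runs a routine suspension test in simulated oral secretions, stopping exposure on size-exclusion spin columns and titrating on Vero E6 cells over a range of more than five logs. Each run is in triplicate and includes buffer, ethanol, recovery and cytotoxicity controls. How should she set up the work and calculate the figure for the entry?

The entry will be read as a property of cetylpyridinium chloride by formulators who may put it into quite different products. Testing the three production lots would establish what this particular rinse does, and the two figures need not agree. Cetylpyridinium is a cationic surfactant whose attack on the viral envelope depends on how much is freely available. Benzoate and citrate may associate with it or alter its micelles, while mint oils could either sequester it or help disrupt membranes. The size and direction of the net effect are uncertain.

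The placebo appears to solve this, but shows only what the other ingredients do without the antiseptic. An inactive placebo is entirely compatible with those ingredients strengthening or weakening it, so subtraction cannot recover the activity of the compound alone. Agreement between lots would likewise demonstrate only consistent manufacture.

The assay itself gives little cause for concern. Continued killing after 30 seconds and damage to the Vero cells are limited by the columns, with the cytotoxicity control revealing harmful carryover and the recovery control revealing virus loss. Simulated secretions may bind some antiseptic, but that is a relevant challenge for an oral active, and five logs is a useful range.

She should therefore test the purchased cetylpyridinium chloride alone, at 0.07% in water, in the routine triplicate 30-second assay with its usual controls. The rinse lots and placebo are unnecessary for this entry. The figure is the mean log10 titre of the column-processed buffer control minus the mean log10 titre after treatment, recorded with its spread, the mixing ratio and the secretion load. If no virus is recovered, it should be entered as at least the reduction that the detection limit allows.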